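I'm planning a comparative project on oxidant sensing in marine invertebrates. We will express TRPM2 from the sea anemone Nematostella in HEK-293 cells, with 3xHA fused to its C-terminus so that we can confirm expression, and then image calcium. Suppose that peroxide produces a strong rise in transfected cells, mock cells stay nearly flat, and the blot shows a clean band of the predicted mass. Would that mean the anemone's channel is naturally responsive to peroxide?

No. Sea anemone TRPM2 carrying 3xHA gains an H2O2 response that the untagged channel lacks, so your construct would be expected to give that result. Flat mock traces would show that the signal depends on the introduced protein, and the band would show that it has the right size. Neither separates the native channel's behavior from the tag's contribution.

The direction of this artifact depends on the channel. On human TRPM2, the same C-terminal tag nearly abolishes the peroxide response despite surface expression, and cutting back to one copy largely restores it. You need to look for both gains and losses.

Here is how I would proceed.

1. Make an untagged anemone construct ending at its own stop codon. This matters most, because your claim concerns the natural protein.
2. For detection, make a version with a stop immediately after the first HA copy. Shortening the tag reduces the acquired response, although you should not assume that it removes it.
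3. Transfect untagged, single-HA, triple-HA and mock cells on the same day. Load them with Fura-2 and compare responses to 10 mM H2O2.
4. Record whole-cell currents with identical ADP-ribose and pipette calcium in every group, and divide by capacitance. Good currents from the untagged channel will show that a flat peroxide trace comes from cells with a working channel.
5. Confirm that you can see the single-HA protein on a blot. If it is faint, try adjusting the antibody conditions or loading more before considering anything else.

A peroxide response that is strong with three copies, weaker with one and absent from a functional untagged channel is a product of the tag. Keep the triple-HA plasmid for whole-cell ADP-ribose recordings, where it serves well, and base your conclusion about peroxide sensitivity on the untagged channel.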